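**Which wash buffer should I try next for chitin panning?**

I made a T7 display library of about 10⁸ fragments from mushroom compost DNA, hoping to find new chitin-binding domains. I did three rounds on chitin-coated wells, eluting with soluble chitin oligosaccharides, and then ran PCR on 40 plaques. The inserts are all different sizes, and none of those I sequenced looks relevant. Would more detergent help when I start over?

Forty plaques after only three rounds is a very early look at a library that large. Carbohydrate binders may gain just 10–15-fold per round, including amplification, even with multivalent display and sugar elution. A clone starting at 10⁻⁸ would now be around one in 30,000 at the better rate. Your chance of picking it, 1−(1−f)^N for fraction f and N plaques, is about 0.1%. Your buffer may be fine.

Continue from your round-three lysate. The total rounds needed are log(target odds/starting odds)/log(E), where odds are f/(1−f) and E is enrichment per round. Reaching 10% takes six or seven, so plan eight.

Save every round, and switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders. Look for recurring insert sizes, sequence those clones, and test their purified proteins for binding.

That enrichment range rests on little evidence. Check yours by diluting a known chitin binder into insertless phage and following it by plaque PCR. Extra rounds cannot save a clone that its competitors outpace.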